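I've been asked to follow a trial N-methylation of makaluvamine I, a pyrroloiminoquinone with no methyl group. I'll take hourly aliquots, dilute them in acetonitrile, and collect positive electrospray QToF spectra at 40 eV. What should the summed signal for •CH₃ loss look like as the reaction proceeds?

That signal is made inside the instrument, by an energetic step. Any readout that transforms its sample can manufacture species the sample never held. PCR does it when strands from two splice forms pair up, giving hybrid bands that resemble additional transcripts.

Could my starting material likewise impersonate product? At this energy it does. Makaluvamine I loses both •CH₃ and CH₄, apparently through core rearrangement. So I expect signal at time zero, and even a failed reaction could look productive.

I can't take either loss as proof of N-methylation. I'll follow the precursor from m/z 188.0818 to 202.0975 and require core fragments shifted by 14.0157 Da as well. Since O-methylation adds the same mass, I'll locate the group by matching a standard's retention time and spectrum, or by NMR.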